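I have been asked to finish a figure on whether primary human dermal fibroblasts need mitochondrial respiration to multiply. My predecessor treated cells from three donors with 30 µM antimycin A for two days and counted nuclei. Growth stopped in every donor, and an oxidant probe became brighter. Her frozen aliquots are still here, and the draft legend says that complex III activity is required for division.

Three donors cover biological variation, but those aliquots all came from one powder. Antimycin is a fermentation mixture, and at high doses one lot can arrest H9c2 cells that other lots leave growing, with similar oxidative stress. I don't know whether fibroblasts behave that way. They may really need complex III, so I have to test it.

My priority is to get two more lots, including one from another supplier. Every experiment will contain all three and vehicle, over a dose range in one serum batch. I will measure oxygen consumption through both days, label with EdU, and calculate doublings as log2(final count/initial count). Each lot gets its own comparison with vehicle, since a pooled mean could bury a disagreement.

If all lots stop division at doses that block respiration, I will confirm with myxothiazol and another serum batch and keep the legend. If even one keeps respiration blocked while the fibroblasts multiply, the legend is wrong for our conditions, however brightly the probe glows.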